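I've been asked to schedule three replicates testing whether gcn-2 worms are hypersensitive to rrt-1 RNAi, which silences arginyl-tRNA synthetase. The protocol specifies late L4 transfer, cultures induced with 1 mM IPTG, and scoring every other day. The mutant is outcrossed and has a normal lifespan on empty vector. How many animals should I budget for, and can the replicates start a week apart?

General sickliness would be the obvious objection, but the normal control lifespan disposes of that.

A sample size presupposes a gap to detect, and I'd be seeking mine with a life-sustaining function suppressed as far as we can manage. An organism can probably buffer only so much of that loss. Once the buffer is swamped, lacking it makes no difference.

Here the buffer is GCN-2, and at 1 mM both genotypes die at around two weeks. With staggered starts, I could have all three replicates under way before seeing the first false negative, and their agreement would make it persuasive.

Full-strength knockdown wipes out the difference, so the calendar has to begin with an induction pilot. I'll allow about a month to try 0.1, 0.25 and 1 mM, with matching plates and constant induction time and density, and pick the dose that takes 15–20% off wild-type lifespan. Near 0.25 mM, mutants should fall short of treated wild type by a tenth or so. I'll pencil in 150 worms for each genotype on RNAi and on equally induced vector, refine that from the pilot's scatter, and book the weekly starts only once the dose is fixed.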